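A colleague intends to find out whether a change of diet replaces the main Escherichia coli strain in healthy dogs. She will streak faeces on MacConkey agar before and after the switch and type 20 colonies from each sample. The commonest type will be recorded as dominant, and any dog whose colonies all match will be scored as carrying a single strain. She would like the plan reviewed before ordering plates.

The scoring assumes that picked colonies represent the faeces. For Campylobacter in mixed chicken gut samples, that assumption often fails. Dozens of picks miss abundant types present on the plate, and the sole type picked can amount to just a fifth of direct reads, perhaps through more efficient growth on agar. Whether E. coli on MacConkey is affected as badly needs checking before she relies on colonies.

She should take about five samples and deep-sequence a marker that distinguishes E. coli strains straight from faecal DNA. From a plated portion of each, she should type her 20 picks, then scrape up all the growth and sequence that too. The direct reads estimate abundance, and the scrape shows what grew.

Chance alone makes 20 picks miss a type at frequency p with probability (1 − p)^20, roughly 1% for a type at 20%. More frequent misses would rule out picks for measuring composition. Matching colonies alone should be recorded as one type detected among 20.

I recommend running this pilot first and scoring the diet effect from direct reads unless the picks agree with them.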